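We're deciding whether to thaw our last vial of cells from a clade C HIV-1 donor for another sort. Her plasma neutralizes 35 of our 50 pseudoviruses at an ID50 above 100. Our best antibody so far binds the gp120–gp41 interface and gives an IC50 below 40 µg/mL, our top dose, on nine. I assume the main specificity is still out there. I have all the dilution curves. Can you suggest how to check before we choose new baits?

Keep the vial frozen until you have plotted the antibody curves for the viruses only plasma appears to neutralize. If they stay at baseline, your assumption is reasonable. If they climb and then settle below 50%, IC50 has concealed real activity, and you may already have the specificity.

Estimate each ceiling T by fitting y = T/[1 + (m/c)^h], with c for dose, m for midpoint and h for slope. Given several low ceilings, switch all 50 viruses to absolute IC20, calculated as m × [20/(T − 20)]^(1/h). Accept only reproducible, dose-dependent curves with T above 20 that reach 20% by 40 µg/mL.

This is a lightly tested cutoff, so run irrelevant and weak antibodies identically. Expect no IC20s from the first and little breadth from the others. Move the cutoff above any control noise, and fix it there.

Now see whether the positives coincide with your 35, and whether IC20 correlates strongly and negatively with ID50 by Spearman's test, with resistant viruses tied as least potent. If so, verify that established epitope mutants escaping the antibody also reduce plasma titers, then sort for stronger relatives, since this clone cannot deliver those ID50s itself. Publish maxima and IC20, IC50 and IC80 breadth, without claiming protection.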